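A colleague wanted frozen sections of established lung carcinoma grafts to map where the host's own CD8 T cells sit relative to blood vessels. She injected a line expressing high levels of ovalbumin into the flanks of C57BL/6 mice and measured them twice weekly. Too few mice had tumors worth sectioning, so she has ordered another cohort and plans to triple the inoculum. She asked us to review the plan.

A larger inoculum still faces early CD8 rejection. She should give 200 µg of depleting anti-CD8 intraperitoneally, once, at inoculation, which can let every graft establish. Her sections should still contain plenty to map: by about three weeks, CD8 cells return, infiltrate abundantly and express exhaustion markers. Evidence comes from one model, so she should pilot against an isotype control.

Any immunotherapy follow-up needs undepleted treated controls and CD103 residency staining, because interrupting the implantation response can prevent cures by radiation plus anti-CTLA4. Starting that combination three weeks after depletion remains untested.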